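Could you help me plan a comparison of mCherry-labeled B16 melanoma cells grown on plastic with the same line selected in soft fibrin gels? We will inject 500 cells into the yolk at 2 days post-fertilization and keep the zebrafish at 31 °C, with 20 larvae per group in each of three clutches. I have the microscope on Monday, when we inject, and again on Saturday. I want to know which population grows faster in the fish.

The fluorescence in each image reflects all the division so far, minus whatever cells have been lost. B16 keeps dividing at 31 °C, so by Thursday expect somewhat under twofold growth from plastic and around two and a half fold from fibrin. Both may plunge by Friday, as the larvae go from five to six days old. Saturday alone could miss the difference you want.

That timing rests on one model, and other labs see yolk grafts stay level or simply decline, so verify it first.

1. Run both populations in yolk and perivitelline space at the same temperature, photographing every day and noting larval age.
2. Calculate B by summing area × mean intensity across primary and secondary tumors. Confirm proportionality using known cell doses.
3. If a maximum appears, prespecify that day for the main experiment. Compare B(peak)/B(0) for growth and B(final)/B(peak) for persistence. If none appears, compare B(final)/B(0).
4. If burden falls, add tolerated dexamethasone and vehicle arms. Protection favors host rejection, though it does not demonstrate T-cell involvement. If there is no protection, check drug activity, larval health, and mCherry loss.
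5. Tally distant foci independently, since survivors can keep spreading.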